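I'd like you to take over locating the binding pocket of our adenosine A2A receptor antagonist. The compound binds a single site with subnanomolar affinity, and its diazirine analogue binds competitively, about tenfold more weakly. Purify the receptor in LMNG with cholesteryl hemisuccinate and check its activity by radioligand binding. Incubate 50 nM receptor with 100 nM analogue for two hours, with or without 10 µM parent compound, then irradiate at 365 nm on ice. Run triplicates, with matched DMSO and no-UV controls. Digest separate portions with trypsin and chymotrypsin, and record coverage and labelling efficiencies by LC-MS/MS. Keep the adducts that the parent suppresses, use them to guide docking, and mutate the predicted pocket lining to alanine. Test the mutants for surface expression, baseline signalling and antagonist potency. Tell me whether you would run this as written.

A photoadduct marks where the probe was when it reacted, which could be the pocket or a greasy surface within the detergent micelle. The parent competition separates these possibilities. With an affinity of roughly a few nanomolar, 100 nM analogue should occupy most of the active receptor, while a hundredfold excess of the tighter parent should displace nearly all of it. Surface labelling should persist, or even increase as displaced probe becomes available.

False protection could arise if the parent absorbed the ultraviolet light or crowded the probe out of micelles. At 10 µM over a short light path, substantial screening is unlikely, and detergent should be in considerable excess. Diazirines favour certain residues, and hydrophobic peptides can escape detection, but two proteases and recorded coverage make these limits manageable. Docking needs only approximate proximity from the adducts. Radioligand binding addresses whether the purified receptor is folded.

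The mutant assay has a less protected weakness. Antagonist potency in a signalling experiment is normally read as suppression of an agonist response, and A2A agonists share pocket contacts with typical antagonists. An alanine that weakens only agonist binding would make the antagonist look more potent at a fixed agonist concentration, even if the compound never touched that residue. A substitution that weakens both ligands could leave apparent potency almost unchanged, hiding a true contact. Surface expression and baseline signalling could look normal in either case, so neither check resolves the ambiguity.

The labelling and docking should run as written, with one precaution at the mutant stage. Antagonist affinity should be derived from shifts in each mutant's own full agonist concentration-response curve, as in a Schild analysis, treating mutants that no longer respond as uninformative. The photolabelling design is very likely sound. The risk of misassigning contacts from potency alone is moderate, but it deserves attention because the mutants provide the only independent test of the docked pose.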